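In some cultures, only about one cell in a hundred takes up DNA. A drug could shut that cell down completely and still raise the culture's internal DNA, probably by letting it leak into some of the other ninety-nine. The bulk measurement would conceal the inhibition.

In crawling nematodes, the concealed parts are movements. Total bending includes both steady undulation and turning, and because one tends to wax as the other wanes, a real shift can leave little trace. Both measurements combine things that need not change together.

Exercise

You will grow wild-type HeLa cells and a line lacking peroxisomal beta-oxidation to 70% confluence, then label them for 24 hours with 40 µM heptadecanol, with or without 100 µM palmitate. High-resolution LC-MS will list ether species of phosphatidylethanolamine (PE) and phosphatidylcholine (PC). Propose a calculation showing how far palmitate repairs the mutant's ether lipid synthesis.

Solution

The peak list contains distinguishable families. If they are merged, any family that stays constant dilutes a response, and any that moves oppositely subtracts from it.

Ether PE resembles the DNA-importing cells in carrying the effect of interest: palmitate restores its labeling almost fully in the mutant. Ether PC is the remainder, unchanged in the mutant and markedly reduced in wild type. These directions are particular facts about this system, and their cause is unsettled. Summing would understate the fold repair and depress the reference, while PC alone would miss the repair entirely.

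As with the worm's movements, the parts can be separated during analysis. Choose PE(O-39:7) to judge rescue and PC(O-37:4) as a secondary readout. For each, calculate (marker area / class standard area) × standard amount / mg protein, using PE(14:0/14:0) or PC(14:0/14:0). Subtract the result for matched cells without heptadecanol. Report the mutant's PE value before and after supplementation, in arbitrary units, alongside both wild-type values.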